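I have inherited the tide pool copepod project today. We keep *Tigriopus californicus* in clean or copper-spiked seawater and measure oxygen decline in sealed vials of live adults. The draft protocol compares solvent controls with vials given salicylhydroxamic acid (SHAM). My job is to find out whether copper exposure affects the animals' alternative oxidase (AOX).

My first worry is the clean-water group. In unstressed animals, a high dose of SHAM or cyanide alone can push oxygen use to around double or more. Stress can cancel or reverse that rise. If copper merely removed the stimulation, control minus SHAM would climb, and I would wrongly credit AOX.

I need to see what SHAM removes once cyanide (KCN) has blocked the cytochrome pathway. That means vehicle, SHAM, KCN and both in each water, with about ten vials apiece and copepod-free blanks. I'll keep solvent, pH and timing identical, and pilot for the lowest SHAM dose giving maximal suppression under KCN.

Then I'll calculate rate(KCN) − rate(KCN + SHAM) and test whether copper changes it, allowing for biomass and run date. I must call this apparent capacity, since it relies on SHAM being specific and doesn't give undrugged flux. Whatever persists under both drugs is residual.

Labs don't consistently see stimulation, so I'll look for it in my own single-drug vials. If it appears, I'll report signed changes and assign no pathway shares.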